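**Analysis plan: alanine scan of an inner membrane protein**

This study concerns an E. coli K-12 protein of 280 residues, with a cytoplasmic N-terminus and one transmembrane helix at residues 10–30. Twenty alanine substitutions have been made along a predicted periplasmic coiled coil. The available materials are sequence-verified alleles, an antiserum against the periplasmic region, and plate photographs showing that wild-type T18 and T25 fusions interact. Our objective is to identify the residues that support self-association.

Blue color develops when T18 and T25 come together, make cAMP, and induce beta-galactosidase. Membrane confinement or bridging partners may sustain that proximity after a direct contact weakens. Whatever the mechanism, full-length fusions can make every mutant appear normal. Our primary outcome will therefore be the signal from the anchor-free domain in the cytoplasm.

1. We will assess suitability. The design will not be used if the transmembrane helix drives association or folding depends on periplasmic disulfides or cofactors.

2. We will clone residues 31–280 without a signal peptide, preserving the whole coiled coil. Both tags will be N-terminal, and both partners will carry each substitution.

3. We will require a strong wild-type signal relative to empty vectors. Otherwise, full-length crosslinking will become the primary assay.

4. We will spot mutants and controls together on 40 µg/mL X-gal and 100 µM IPTG. After overnight growth at 30°C, signals will be classed as retained, reduced, or absent.

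5. We will test full-length fusions in parallel. A normal result there will not reverse a defect assigned from the isolated domain.

6. We will immunoblot fusions that lose signal and classify degraded ones as uninterpretable.

7. We will verify affected and unaffected representatives in the full-length protein, since the design has only qualitative support from a single protein. A cysteine-free version will receive one interface cysteine within about 8 Å of its counterpart, with a more distant site serving as the negative control. After confirming that these variants keep their original phenotypes, we will treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type.

The report will note that reduced crosslinking can reflect either separation or a conformational change. Function will be measured independently, because weaker association can accompany either activation or inactivation.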